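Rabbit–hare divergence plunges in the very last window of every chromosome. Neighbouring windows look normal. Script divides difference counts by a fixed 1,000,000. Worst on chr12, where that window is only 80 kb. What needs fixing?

The denominator needs fixing. Each chromosome's last window is shorter than 1 Mb, so dividing by 1,000,000 deflates it. On chr12 you're getting 8% of the proper value, and multiplying by 12.5 should bring it roughly into line with its neighbours.

1. Divide each window's differences by the number of sites callable in both rabbit and hare, including invariant sites, with the same filters for both counts. This also corrects interior windows containing gaps or masked repeats.
2. If you only have a variants VCF, get those counts by intersecting the windows with a callable sites BED from your alignment or BAMs. Actual window length works as a stopgap, provided the end coordinate is capped at the chromosome length.
3. Output the callable count for each window, and set those below about 50,000 sites to missing or merge them with a neighbour, since they'll be noisier.

Then recalculate any chromosome or genome averages as total differences over total callable sites, so short windows get the right weight.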